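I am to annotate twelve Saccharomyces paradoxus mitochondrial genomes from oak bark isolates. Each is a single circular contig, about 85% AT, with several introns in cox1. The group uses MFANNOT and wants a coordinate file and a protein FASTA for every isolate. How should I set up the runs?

The genetic code option will make two decisions for me: what codons mean, and where genes may begin. When one switch controls two things, the right value for one can be wrong for the other. If it admits a boundary signal that is common by chance, boundaries drift into the flanks.

Here the natural choice is table 3, under which MFANNOT accepts AUA as a start. AUA isn't an established initiator in yeast mitochondria, and my AT-rich flanks will be full of it. I would hand over proteins with false N-terminal extensions, all in frame and free of internal stops.

So I'll take coordinates from a run with `-g 4`, which still reads UGA as tryptophan. I'll discard that run's proteins, since they have leucine for threonine at CUN and isoleucine for methionine at AUA. Then I'll join the exons, translate them myself with table 3, and confirm that every core gene opens with AUG.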